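A chemist with a poor yield from a sugar–phosphate coupling would naturally suspect the reagents before the customary solvent. Yet with reactive sugars, the solvent pyridine can itself push off the activated phosphorus group, helped by its overwhelming numbers. Bulkier lutidine hinders that attack.

An analyst seeking the compact form of a disordered protein by mass spectrometry can be similarly thwarted. Buffer and salt ions mask the opposite charges that draw the chain together, so a more dilute solution is needed. Both workers make progress by changing something they had regarded as scenery.

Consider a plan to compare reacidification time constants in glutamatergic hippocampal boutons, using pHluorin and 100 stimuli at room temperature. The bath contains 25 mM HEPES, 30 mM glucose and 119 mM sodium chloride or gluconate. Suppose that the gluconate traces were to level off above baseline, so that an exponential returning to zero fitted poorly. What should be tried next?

Begin with the abundant components that the comparison never tests, since even feeble interactions count at high concentration. HEPES, like the solvent and the spray buffer, is in direct contact with the process, because endocytosis seals it inside the vesicle. Its action is different, however: it takes up protons. Chloride efflux probably supports the glutamate entry that balances the pump's charge, so without it pumping stops early and buffering determines the pH reached. The trace then falsely suggests that vesicles cannot acidify fully in low chloride.

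This plateau depends on the recipe, even when HEPES is matched between baths. Next, therefore, lower HEPES to 5 mM, and separately replace gluconate with methanesulfonate. Either change should restore full recovery. Complete the set of three anions at both concentrations, and fit with a free plateau. For the rate itself, apply MES saline at pH 5.25 immediately after stimulation and image at about 5 Hz. Expect a time constant near 5 seconds in chloride, and slower acidification with either substitute at either HEPES level.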